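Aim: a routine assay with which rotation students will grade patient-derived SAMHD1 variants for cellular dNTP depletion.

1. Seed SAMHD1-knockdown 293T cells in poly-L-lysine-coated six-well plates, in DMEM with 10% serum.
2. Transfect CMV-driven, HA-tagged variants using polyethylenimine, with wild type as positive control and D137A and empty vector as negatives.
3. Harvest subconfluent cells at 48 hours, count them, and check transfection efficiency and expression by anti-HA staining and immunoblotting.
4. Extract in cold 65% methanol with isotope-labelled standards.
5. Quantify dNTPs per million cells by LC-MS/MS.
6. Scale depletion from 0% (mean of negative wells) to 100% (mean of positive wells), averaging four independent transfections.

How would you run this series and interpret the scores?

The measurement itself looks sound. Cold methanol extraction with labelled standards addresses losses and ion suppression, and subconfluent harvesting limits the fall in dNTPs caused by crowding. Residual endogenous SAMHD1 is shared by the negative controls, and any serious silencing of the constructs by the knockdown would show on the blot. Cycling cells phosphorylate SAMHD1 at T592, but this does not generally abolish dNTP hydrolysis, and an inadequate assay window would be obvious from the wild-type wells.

That leaves the zero of the scale. Are the two negatives really interchangeable? Empty vector adds no enzyme, whereas D137A adds a great deal of protein with a damaged allosteric site but intact catalytic residues. Purified D137A tetramerizes and hydrolyses poorly, which would lead you to expect no depletion. Reasoning goes no further than that, but limited experimental evidence suggests that this mutant can lower dNTPs when overexpressed in these cells, landing between empty vector and wild type. Why is not established, and findings are mixed across laboratories, so you should check its behaviour in your own system.

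Any such activity would pull down the mean dNTP level of your negative wells. A variant as active as that mean would score 0% despite depleting the pool, other partly active variants would be understated, and truly dead ones would score below zero. Four transfections would simply reproduce the bias.

I would therefore run the series with the catalytic-site mutant D207N replacing D137A as a negative, pooling it with empty vector only once they agree. Carry D137A as a test sample in the first runs, at comparable HA expression, to see where it falls. Then read scores as depletion by overexpressed protein, remembering that a regulatory variant that scores well here may still be impaired at normal levels.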